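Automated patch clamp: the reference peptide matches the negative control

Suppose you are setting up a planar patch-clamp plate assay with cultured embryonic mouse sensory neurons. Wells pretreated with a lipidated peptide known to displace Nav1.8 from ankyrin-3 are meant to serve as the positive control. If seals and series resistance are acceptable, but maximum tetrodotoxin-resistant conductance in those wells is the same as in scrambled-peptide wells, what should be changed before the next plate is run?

Stimulate the cells with 8-Br-cAMP between peptide pretreatment and recording, before replacing any reagent or adjusting the instrument. Matching values are normal for unstimulated embryonic mouse sensory neurons. In whole-cell recordings from these cultures, loss of ankyrin-3 anchoring takes away roughly a third of the conductance after cAMP stimulation and no detectable amount without it. Adding more unstimulated wells does not supply the missing condition.

For the repeat, incubate the cultures for 24 hours with 30 µM reference peptide or scramble. Follow with 250 µM 8-Br-cAMP for 30 minutes at 37°C, scheduling it to finish just before the run. The scrambled cells must receive the same stimulation and be recorded that day, preferably on the same plate. Keep 500 nM tetrodotoxin in the external solution, and extract maximum conductance for each well.

Export capacitance along with the software's normalized values. Stimulated cells carrying the peptide can read higher, making the separation per picofarad appear too generous.

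Write the stimulation into the plate protocol, and assess the positive control only against stimulated scramble wells.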